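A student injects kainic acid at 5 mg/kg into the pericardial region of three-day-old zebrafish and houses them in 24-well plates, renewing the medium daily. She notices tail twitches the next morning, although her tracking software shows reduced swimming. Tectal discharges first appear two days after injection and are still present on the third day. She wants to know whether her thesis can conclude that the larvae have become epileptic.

**Question 1. Does the delay show that the discharges are spontaneous?**

It does not, because the kainate is probably still there. Expect something like four fifths of the peak head level to remain after three to four days, even with medium changes. A delay fits epileptogenesis, but development or injury could also sensitize the brain to lingering drug. Evidence on retention covers only a narrow set of conditions, so she must measure it when she records.

**Question 2. What should she do?**

First, she should reserve injected siblings and vehicle controls for collection at 15 minutes, two hours and each day through the final recording. Every time point needs a pool of about five heads from each of four independent batches.

Next, she should lyse the heads in cold dilute formic acid containing an internal standard and precipitate proteins with acetonitrile. She should quantify kainate by liquid chromatography with tandem mass spectrometry in positive mode, monitoring m/z 214.0 to 168.1 and verifying linearity with standards. Retention equals the mean signal at a given time divided by the highest time-point mean.

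Finally, she should record behavior and tectal field potentials daily and plot each against retention. Tracking can miss twitches, so tails need filming at high magnification in methylcellulose. Electrical power at 1–60 Hz should be compared with age-matched controls. The clearance curve then determines when to test spontaneity.

**Question 3. What may she conclude?**

Seizures that continue after kainate becomes negligible support an epileptic state. If it persists or goes unmeasured, she should report recurrent seizures after injection and say that she cannot tell continued stimulation from lasting network change. Retention does not disprove epilepsy, and whole-head levels do not give the free concentration at receptors. Glutamate antagonists offer no shortcut, because they suppress spontaneous seizures too. Her early twitches may be direct kainate effects, even if they resist antiseizure drugs.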